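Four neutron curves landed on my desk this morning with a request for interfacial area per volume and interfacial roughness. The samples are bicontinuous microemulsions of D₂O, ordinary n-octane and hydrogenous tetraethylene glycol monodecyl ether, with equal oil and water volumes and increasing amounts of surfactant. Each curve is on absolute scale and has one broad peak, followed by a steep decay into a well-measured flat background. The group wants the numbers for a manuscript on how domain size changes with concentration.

I would normally fit the tail with I = Kq⁻⁴exp(−q²t²), which assumes one blurred step in scattering length density. Is there any reason to doubt that here? The trouble arises with bulky hydrogenous sugar headgroups, which probably form a third level between oil and D₂O. The extra high-q signal then makes roughness t too small and area S/V too large. My surfactant is C₁₀E₄, a plain ethoxylate, so there is no sugar layer and the ordinary analysis applies.

I will fit each peak with the Teubner–Strey model for the period d and correlation length ξ. Next I will fix and subtract the incoherent background, then fit K and t, confirming as always that q⁴exp(q²t²)I is flat across the fitting range.

The area follows from S/V = πφ(1−φ)K/Q, where Q = ∫q²I dq and the oil fraction φ is 0.5. I will calculate Q the same way for all four curves. I expect t to be around 4–5 Å, and I will report both quantities with their usual uncertainties.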